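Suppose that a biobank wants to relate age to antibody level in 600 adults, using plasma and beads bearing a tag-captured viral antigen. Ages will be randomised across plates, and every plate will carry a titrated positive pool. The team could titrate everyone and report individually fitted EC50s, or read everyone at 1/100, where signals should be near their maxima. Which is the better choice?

Plate drift is the usual worry in so large a survey, but randomisation keeps it from masquerading as age, and the pool will track it.

The choice really turns on whether a response that has stopped rising has reached a limit common to all samples. Only then is height safe to ignore. Where each sample has its own limit, a midpoint leaves out what may be the largest difference between them.

Plasmas in this format can level off orders of magnitude apart, and the reason is unknown. EC50 overrates those with low plateaus, so an age trend expressed in height could be weakened or missed, despite all the extra wells.

The single dilution is the better candidate, because a near-plateau signal can still measure antibody level and can match an independent assay much better than EC50. Put antigen-free beads in every well and report log(antigen-bead signal / empty-bead signal). Since support comes from one laboratory, first titrate a weak-to-strong subset. Compare its 1/100 values and curve areas with an independent quantitative assay by Spearman correlation, looking for flattening among strong samples. If 1/100 performs as well as area, use it for all 600.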